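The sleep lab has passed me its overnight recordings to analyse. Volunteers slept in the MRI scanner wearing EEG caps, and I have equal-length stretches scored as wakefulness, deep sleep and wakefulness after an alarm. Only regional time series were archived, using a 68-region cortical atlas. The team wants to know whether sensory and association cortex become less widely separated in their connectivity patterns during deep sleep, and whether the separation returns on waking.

I can measure this as the range of the first diffusion gradient, its highest value minus its lowest. My reflex would be normalized angle similarity at 10% density. But that leaves about seven connections per region, and such settings can miss state changes in coarse data, perhaps because informative weak connections are discarded and the kernel flattens what remains.

That warning comes from limited work on anaesthetized macaques. I can't assume cosine is best for sleeping humans, so I need to see how the answer depends on my choices.

First, I'll record my primary pipeline today: cosine, 10% density, alpha 0.5.

Second, I'll spend my sensitivity analysis on kernel and density, since alpha seems to make little difference. That means normalized angle at 10%, 50% and 90%, plus cosine at the two higher densities, without expecting the gains to stack. BrainSpace asks for the fraction discarded, so those three densities become 0.9, 0.5 and 0.1.

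Third, I'll inspect each affinity graph for disconnection. With λ/(1−λ) scaling, an eigenvalue approaching one could pass for an enormous range. Any fragmentation means raising density across the whole dataset.

Fourth, I'll compare stages within volunteers, never mixing settings, and report a standardized effect for every pipeline. The smallest p-value gets no special status, and a null from the conventional run won't count as proof of no change.

Fifth, I'll ask whether the direction holds across pipelines and reverses after the alarm. Any sounds that failed to wake people could serve as a control.

Finally, I'll compute the second gradient's range, and dispersion as the sum of squared distances to the centroid in three-gradient space. If the team mainly wants an arousal marker, eigenmode-based hierarchical integration also deserves a look.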